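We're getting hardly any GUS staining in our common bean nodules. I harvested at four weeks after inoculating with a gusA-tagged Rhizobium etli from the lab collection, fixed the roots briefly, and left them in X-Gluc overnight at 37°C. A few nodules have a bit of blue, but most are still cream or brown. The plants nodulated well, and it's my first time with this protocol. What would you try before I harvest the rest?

I'd first cut the nodules in half and skip the fixation. Four-week bean nodules are large, with a cortex that X-Gluc penetrates poorly, and fixative, especially glutaraldehyde, can inactivate GUS. Either could explain your weak staining.

Use 1 mM X-Gluc, freshly dissolved in DMF, in 50 mM sodium phosphate at pH 7.0 with 1 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of potassium ferricyanide and ferrocyanide. Vacuum-infiltrate for 15 minutes, then incubate overnight at 37°C in the dark, leaving some air in the tube. Clear in 70% ethanol, or a few minutes of dilute bleach if browning hides the blue. Choose nodules that are pink inside, as senescent ones stain poorly.

Try this on one or two plants, comparing whole and halved nodules, each fixed and unfixed. Include a pellet of your tagged culture and, if available, nodules from an untagged strain. If cutting or omitting fixative restores the colour, harvest the rest that way. If even the pellet stays white, test the solution on a known GUS-positive strain and look up your promoter, since a nifH fusion is normally off in culture.

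The next possibility is that most nodules lack the marker, through plasmid loss or contamination with untagged rhizobia. Some Rhizobium strains lose even par-stabilised plasmids such as pJP2 without selection, so check this whichever vector you have. Nodules on uninoculated controls would point to contamination. Surface-sterilise ten unstained, unfixed nodules, crush and streak them on TY, then patch colonies onto the marker antibiotic or run a gusA PCR. If the marker is missing, no staining change will help, and you'd need to repeat with a verified colony, sterilised seed and preferably a chromosomal insertion. If it's present but cut nodules stay white, the promoter may be weak in bacteroids, and a nifH fusion would suit better.

The remaining plants can wait a few days for the staining test. When you harvest, freeze some unfixed nodules so you can still type them by PCR.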